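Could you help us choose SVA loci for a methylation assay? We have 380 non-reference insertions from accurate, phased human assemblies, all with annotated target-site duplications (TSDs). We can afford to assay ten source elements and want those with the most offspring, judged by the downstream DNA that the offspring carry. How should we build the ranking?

Your ranking depends on which offspring get counted. A 30 bp cutoff penalizes sources that pass on only their own TSD, sometimes just 9 bp. Demanding unique alignments penalizes prolific sources, whose other offspring may already be in the reference.

1. Align each insertion to its subfamily consensus. Retain everything between the element and its downstream TSD except poly(A) and isolated tail substitutions. Leave repeats unmasked.

2. For short pieces, shortlist parents by subfamily and shared variants. Credit a parent when the piece matches the bases directly after its tail, beginning with that parent's TSD. Try unrelated SVA flanks to learn which lengths match by accident.

3. For long pieces, examine all strong hits. Set aside those trailed by poly(A) or enclosed with an SVA in one TSD pair, as these are probably siblings. Search upstream of the remaining origin for a source, including among your own insertions, and confirm that its TSD appears in the piece.

4. Rank sources with and without the short assignments, and review any whose top-ten status changes.

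An origin lacking an SVA still supports a transduction, but gives you no element to assay.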